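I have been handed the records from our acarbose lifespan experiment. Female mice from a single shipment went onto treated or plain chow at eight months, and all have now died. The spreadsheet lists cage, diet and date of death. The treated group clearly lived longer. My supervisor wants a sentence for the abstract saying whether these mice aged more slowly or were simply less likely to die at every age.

One shipment gives me one cohort, and that cannot settle the choice. I could fit h(t) = a·exp(bt) and announce whichever parameter reaches significance, but its interval would leave out variation between cohorts. Resampling cages would not supply that either. For the same survival gain, a higher fitted baseline forces a flatter slope, so another shipment with differently timed deaths could give the same hazard ratio and the opposite story.

I will lead with the Cox estimate and Kaplan–Meier curves. Then I will fit the Gompertz model from eight months onward, letting diet affect both parameters, and tabulate a beside the doubling time, ln(2)/b, with intervals. Those numbers describe these particular mice. Refitting with later entry, and with the oldest survivors censored, will show how fragile they are.

My sentence will be: "Acarbose extended survival; how this benefit divides between baseline mortality and demographic aging requires independent replication."

I will also request a fresh cohort, to be fitted on its own. Only an effect of similar sign and magnitude there would justify stronger wording.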